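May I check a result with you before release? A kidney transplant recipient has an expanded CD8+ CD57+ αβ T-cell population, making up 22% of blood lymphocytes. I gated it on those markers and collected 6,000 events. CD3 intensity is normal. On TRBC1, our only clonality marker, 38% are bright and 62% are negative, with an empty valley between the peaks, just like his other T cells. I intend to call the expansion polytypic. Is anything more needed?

The empty valley is what matters here. TRBC1-only staining causes trouble when cells form a dim subset, which may be artefactual and needs TRBC2 co-staining or another clonality test. Your cells all fall clearly on one side or the other, so read the percentages as usual.

Your gate is independent of TRBC1, you have ample events, and 38% lies well within the customary 15% to 85% limits. Release it as a polytypic CD8+ expansion with no evidence of TRBC1 restriction. This pattern calls for no additional staining.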